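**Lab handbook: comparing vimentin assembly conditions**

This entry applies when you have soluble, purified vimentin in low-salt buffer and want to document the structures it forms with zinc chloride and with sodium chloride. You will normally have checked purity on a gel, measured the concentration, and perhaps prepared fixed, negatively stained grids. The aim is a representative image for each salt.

1. Mix equal 5 µL drops of 10 µM vimentin and 5 mM ZnCl₂ directly on a slide, because grids can miss zinc's large bundles despite fixation.
2. Cover and leave for 15 minutes at room temperature to assemble. Avoid drying or washing, which could distort or remove bundles.
3. Survey widely by differential interference contrast, since the fibres are long.
4. Repeat with FITC-labelled vimentin mixed 1:4 with unlabelled protein, so fluorescence confirms their composition.
5. Use electron microscopy for NaCl reactions, because individual filaments lie below optical resolution.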